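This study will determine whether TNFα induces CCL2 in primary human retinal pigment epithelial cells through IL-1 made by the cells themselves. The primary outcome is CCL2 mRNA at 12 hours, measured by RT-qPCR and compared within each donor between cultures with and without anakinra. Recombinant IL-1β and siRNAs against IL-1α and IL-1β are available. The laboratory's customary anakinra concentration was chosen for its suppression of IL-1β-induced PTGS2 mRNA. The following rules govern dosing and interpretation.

Scoring unchanged CCL2 as IL-1 independence at the customary dose could misclassify a fully dependent response, since residual signaling too weak to sustain PTGS2 may still saturate CCL2. Their relative sensitivity in these cells is unknown, so both will first be measured across IL-1β dilutions reaching baseline CCL2 expression.

The starting anakinra concentration B will satisfy B ≥ K(L/T − 1). Here K is its dissociation constant, L is an IL-1β challenge that fully induces CCL2 and covers plausible endogenous exposure, and T is the highest IL-1β concentration leaving CCL2 near baseline. Titration will then establish a nontoxic dose that actually holds CCL2 near baseline under that challenge.

Each donor's cells will receive vehicle, TNFα or IL-1β, with and without anakinra. Blockade of IL-1β-induced CCL2 is the prerequisite for interpreting any negative result. Where it is met, an unchanged TNFα response will support independence from the IL-1 receptor under these conditions. Otherwise, the result will be reported as inconclusive. Knockdown, with IL-1 protein assayed in lysates and supernatants, will be secondary evidence because partial depletion can also leave CCL2 saturated.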